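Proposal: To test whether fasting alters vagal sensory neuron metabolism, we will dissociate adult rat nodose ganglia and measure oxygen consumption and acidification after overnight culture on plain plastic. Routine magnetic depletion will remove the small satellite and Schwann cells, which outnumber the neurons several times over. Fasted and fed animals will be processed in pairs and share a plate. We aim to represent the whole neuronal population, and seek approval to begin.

Review: Batch variation is the obvious objection, and the paired design answers it.

I am less sure about the depletion, which treats being in the majority as evidence of dominating the assay. Pooled rates depend on output per cell as much as on cell number, and bulky cells can supply most of the total while remaining rare. The satellite and Schwann cells may thus matter much less than their counts imply. Removing them adds handling and may lose the largest neurons, so a result from the survivors could be mistaken for one about the whole ganglion.

Overnight adult rat dorsal root ganglion cultures can do without purification at about 10% neurons, because the other cells add so little to either respiration or acidification. This probably reflects size. Whether nodose cultures behave likewise needs checking, and I would make approval depend on a short pilot.

Plate undepleted cells from both feeding groups. Soon after plating, rinse half the wells several times, choosing conditions that dislodge neurons and leave the more adherent cells. Assay all wells together the next day, at baseline and under stimulation. Confirm by NeuN and DAPI staining that the rinsed wells hold few neurons and plenty of other cells. Correct their background-subtracted rates for any non-neuronal cells lost, and express each as a fraction of the mixed rate.

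If that fraction could plausibly explain a fasting effect, keep the magnetic step. Otherwise omit it, normalize to total nuclei, and confirm that both groups have similar neuronal proportions.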